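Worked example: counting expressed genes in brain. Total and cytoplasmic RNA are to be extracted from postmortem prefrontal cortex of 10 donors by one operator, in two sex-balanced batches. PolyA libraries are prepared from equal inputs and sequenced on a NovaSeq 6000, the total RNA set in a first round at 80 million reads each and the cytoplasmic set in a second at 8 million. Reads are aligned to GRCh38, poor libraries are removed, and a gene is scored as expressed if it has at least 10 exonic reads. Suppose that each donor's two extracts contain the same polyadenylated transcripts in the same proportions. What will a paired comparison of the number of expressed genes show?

The two extracts have the same composition, but the threshold is a fixed number of reads and the sequencing depths differ tenfold. Ignoring reads that fall outside exons, a gene needs about 0.125 reads per million to reach 10 reads in an 80 million read library. In an 8 million read library it needs about 1.25 per million. A gene at 0.5 per million would therefore give about 40 reads in total RNA and pass, but about 4 in cytoplasmic RNA and usually fail.

Cortex expresses many genes in this low range, roughly several thousand. Pairing by donor cannot remove the difference, because the cytoplasmic library is the shallower one in every pair. To compare the extracts fairly, subsample all libraries to the same depth before applying the threshold, which should bring the counts into close agreement.

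As designed, the comparison will show substantially more expressed genes in total RNA, probably in every donor and with high statistical significance, purely because those libraries were sequenced more deeply.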